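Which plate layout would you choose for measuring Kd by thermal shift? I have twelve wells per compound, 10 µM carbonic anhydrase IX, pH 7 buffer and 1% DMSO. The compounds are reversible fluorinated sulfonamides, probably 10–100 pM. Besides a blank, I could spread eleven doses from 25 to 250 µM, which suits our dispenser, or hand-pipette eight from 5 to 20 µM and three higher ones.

Best answer: The choice turns on whether a large excess of a very strong binder still tells you anything. It does at equilibrium, where more free ligand means more stability. But if unbinding is slow relative to heating, that relationship may break down, and fitting doses that add nothing makes binding seem feebler.

At your affinities, Tm can step up at 10 µM and go no further. The kinetic account is conjecture, but the consequence is clear: the dispenser layout would give eleven plateau points and an overestimated Kd. It would also hide where the plateau starts, which helps distinguish this behaviour from limited solubility.

Take the second layout, and base it on measured active enzyme. The three high wells show whether Tm is still increasing, in which case you fit all twelve. If it is level from one equivalent, force a depletion model through the blank and the first saturated well, merely plotting those beyond.

Reserve another plate for pH 5, where sulfonamides bind less tightly, since anchoring needs corroboration. Analyse it with pH 5 unfolding parameters, then turn both results into intrinsic Kd values using the ligand and zinc-water pKa values. Count an estimate as supported when the pair differ by no more than about twofold.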